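A tagged fragment of the yeast prion protein Sup35 is meant to track the protein's aggregates. I read that it can also erase a mutation's effect on their size, possibly by recruiting the proteins that break them up.

Bafilomycin, which blocks cellular recycling so that turnover can be measured, also raises a signal that starts recycling, probably through oxidative stress. The fed baseline then looks partly starved. Both tools change their subject, controls included.

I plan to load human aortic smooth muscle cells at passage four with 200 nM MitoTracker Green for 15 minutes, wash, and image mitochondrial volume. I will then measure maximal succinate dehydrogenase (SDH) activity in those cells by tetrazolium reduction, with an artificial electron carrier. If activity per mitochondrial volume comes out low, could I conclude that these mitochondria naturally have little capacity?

My label sits in the organelle whose work I want to call natural, and anything it does there will pass for biology. The dye is my fragment, and the SDH rate my shifted baseline. In human airway muscle this very loading lowers SDH activity, despite extensive washing and the carrier. I suspect that aortic cells would read low too, so I couldn't draw that conclusion.

I'll label with matrix-targeted GFP, which has no detectable effect on the airway cells' rate, and compare GFP-labelled, dyed and unlabelled sister cultures, 20–30 cells each. GFP gives higher volume densities than MitoTracker, so if it passes, every volume I divide by must come from GFP.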